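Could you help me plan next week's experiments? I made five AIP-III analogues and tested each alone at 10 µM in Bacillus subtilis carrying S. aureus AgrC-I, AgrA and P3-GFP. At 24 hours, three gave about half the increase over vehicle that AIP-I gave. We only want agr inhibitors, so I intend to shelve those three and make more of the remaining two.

Keep all five until you have tested them against AIP-I. Native inhibitors can activate this B. subtilis reporter, and your parent peptide, itself an inhibitor in group-I S. aureus, reaches roughly 70% of the cognate response here.

Titrate each analogue into a fixed AIP-I dose, alongside vehicle and AIP-I-only wells. Any that raises GFP alone but lowers it in competition is a partial agonist here and remains a candidate. Replicate well, since basal AgrA activity may leave just a twofold window. Choose what to resynthesize after measuring direction and strength in an S. aureus reporter.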